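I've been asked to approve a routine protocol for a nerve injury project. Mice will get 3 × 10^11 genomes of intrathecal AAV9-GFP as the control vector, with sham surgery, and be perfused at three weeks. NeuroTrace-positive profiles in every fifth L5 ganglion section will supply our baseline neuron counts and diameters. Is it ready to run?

The protocol equates being stained with being present. Yet stressed cells can stay in place after their label has gone. In cultures infected with a fluorescent reporter virus, dying cells turn dark while some remain attached, so counting by fluorescence misses them.

For me, the vulnerable label is NeuroTrace, and the stress comes from the control itself. A depleted baseline would make neuron loss in other groups look smaller, while I assumed the controls were healthy.

At this dose, some intensely GFP-positive neurons lack NeuroTrace, probably because overexpression upsets protein synthesis, and some neurons really are lost to satellite cell nodules. I need to tell these apart, so I won't sign yet. I'll add a search of the GFP channel for unstained neurons with identifiable nuclei, counting and measuring them as a tagged group. I'll also require blind nodule scoring on adjacent hematoxylin and eosin sections, and vehicle-injected mice for comparison. Putting a number on any actual loss will take stereology.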